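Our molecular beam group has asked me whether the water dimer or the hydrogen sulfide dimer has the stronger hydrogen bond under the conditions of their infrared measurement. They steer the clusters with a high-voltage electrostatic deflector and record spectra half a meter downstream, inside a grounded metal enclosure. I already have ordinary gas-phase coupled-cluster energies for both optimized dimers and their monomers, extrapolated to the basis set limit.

Would these energies need redoing? They would if the dimers were probed in a strong field, which stabilizes the separate molecules too and can change binding without visibly changing the contact. I would then need dimers and monomers computed in that same field. But these spectra are taken inside a grounded enclosure, well past the deflector, and the polarization does not persist. My existing calculations describe the right conditions. I'll subtract each dimer's energy from the sum of its monomer energies, as usual, and report the larger value as the stronger bond.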